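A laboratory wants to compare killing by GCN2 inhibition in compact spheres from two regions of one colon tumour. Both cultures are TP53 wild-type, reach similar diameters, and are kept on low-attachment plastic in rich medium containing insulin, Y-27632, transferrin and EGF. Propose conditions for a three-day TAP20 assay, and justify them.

Model answer: One maintenance ingredient exists to keep stressed cells alive. Shielding two samples from death can flatten both responses, so identical conditions do not guarantee an informative comparison.

Here Y-27632 can suppress nearly all the core death that GCN2 inhibition would cause, making different regions look equally resistant. This may not hold everywhere, as published results are mixed, so each culture needs checking.

Form spheres for three days, wash, and apply vehicle or 5 µM TAP20 with and without Y-27632. These spheres need no starvation, and have the TP53 status that killing apparently requires. Confirm that withdrawal leaves them healthy and compact, then measure core death against matched vehicles at 72 hours. If neither responds, assess drug activity by loss of starvation-induced ATF4, because glutamine restriction gives conflicting survival results. If killing emerges only after washout, compare the regions using the arms without Y-27632.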